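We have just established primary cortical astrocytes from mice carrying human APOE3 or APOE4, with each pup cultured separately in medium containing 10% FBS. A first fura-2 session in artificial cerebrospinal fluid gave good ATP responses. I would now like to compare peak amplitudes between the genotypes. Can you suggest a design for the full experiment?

Split each pup's coverslips between two recording conditions. Keep 10% FBS throughout for one, including in the ATP, and remove it five minutes beforehand for the other. Return spare withdrawn coverslips to serum for five minutes to test reversibility.

Your current bath alone risks a false negative, because serum removal rapidly raises immortalized APOE3 astrocytes' peaks to match APOE4. This is unproven in primary cultures, and serum is not brain fluid, so test the genotype-by-medium interaction before favoring either bath. Include each pup's sex, as the difference may be confined to males.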